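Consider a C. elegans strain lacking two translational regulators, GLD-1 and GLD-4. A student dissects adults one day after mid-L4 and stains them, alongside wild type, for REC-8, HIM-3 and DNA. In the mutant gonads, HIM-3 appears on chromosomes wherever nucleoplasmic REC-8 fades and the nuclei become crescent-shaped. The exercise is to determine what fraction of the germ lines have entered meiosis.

Entry is conventionally scored by HIM-3 appearing as nucleoplasmic REC-8 declines, which misleads if a mutant loses the HIM-3 signal yet still begins meiosis. That happens in gld-1 gls-1, where phospho-SUN-1 staining is needed instead. Here, however, HIM-3 is visible and agrees with both REC-8 and nuclear shape, so the existing slides are sufficient. Scan each gonad from its distal tip, count those with a region showing all three changes, and divide by the number examined. Report this as the fraction entering meiosis, and name the markers.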